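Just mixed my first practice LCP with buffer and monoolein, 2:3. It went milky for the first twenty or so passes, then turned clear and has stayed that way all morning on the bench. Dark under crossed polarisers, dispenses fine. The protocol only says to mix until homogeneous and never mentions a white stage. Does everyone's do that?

Yes, that's normal, and it sounds as though you've made a good cubic phase. At first you have a coarse mixture of buffer and partly hydrated lipid, which looks white because it scatters light. It clears as the monoolein takes up the water and becomes a single phase. Clear, stiff and dark under crossed polarisers is what the protocol means by homogeneous.

Do the same with protein, using two parts solution to three parts lipid. Melt the monoolein at about 40 °C, let it cool briefly before it meets the protein, and couple the syringes without trapping air. Mix at about one pass per second to limit frictional heating. Protein samples can take a hundred passes or more, and sometimes keep a faint haze.

If a batch ever stays milky, the usual cause is excess water, so mix in a little more monoolein. Work at around 20 °C and keep the syringes off ice, as the phase can solidify below about 17 °C.

Use today's leftovers to practise dispensing and covering boluses quickly, since they start drying within seconds.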